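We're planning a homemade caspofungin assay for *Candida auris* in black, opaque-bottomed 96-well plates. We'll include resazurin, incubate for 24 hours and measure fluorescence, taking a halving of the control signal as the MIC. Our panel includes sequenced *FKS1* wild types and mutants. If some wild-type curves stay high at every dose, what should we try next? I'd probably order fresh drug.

Before reordering, consider that your instrument would be measuring work done by the cells, while your question concerns their increase. Survivors of a growth-blocking treatment can go on converting a substrate, and accumulated product can hide a large difference in cell number.

YeastOne plates show this with your organism and drug: inhibited wild types sometimes turn every caspofungin well pink. I suspect that your fluorescence could stay high for the same reason, although your format needs its own check. You might then discard good drug or call those isolates resistant.

Repeat them in clear plates, with a dye-free reference series from the same suspension. Using a magnifying mirror, find the lowest concentration with about 50% less growth than the drug-free control, whatever the color. That is how all-pink YeastOne caspofungin rows should be read. If the dye is responsible, growth should fall while fluorescence stays high. Cross-check on YeastOne with micafungin and anidulafungin read by color, where a value above 0.25 mg/L suggests an *FKS1* mutation. Don't transfer that cutoff to your own assay without validation.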